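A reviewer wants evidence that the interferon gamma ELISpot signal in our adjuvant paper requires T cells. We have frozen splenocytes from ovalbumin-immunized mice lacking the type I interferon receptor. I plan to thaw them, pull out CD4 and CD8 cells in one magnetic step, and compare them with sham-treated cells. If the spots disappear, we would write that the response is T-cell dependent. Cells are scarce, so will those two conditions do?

Yes, two conditions will do.

Removing both subsets at once can mislead when someone reads unchanged survival as proof that T cells are irrelevant. In mice of your genotype, a normally survivable Crimean-Congo hemorrhagic fever virus infection can be deadlier after one subset is depleted than after both are. That is not seen by every lab or in every model, which is why infection studies should check with single depletions. You are removing cells from a tube and claiming only that a lost signal needed them. Splitting the subsets could not reverse that conclusion.

Here is how I would proceed.

1. Thaw and rest the cells, then check viability. Keep each mouse separate so that you have biological replicates.
2. Divide each sample in two. Give one half both kinds of beads, and put the other through the same washes and magnet with control beads.
3. Save a little of each for flow cytometry. Verify that T cells are gone and that antigen-presenting cells remain, choosing staining antibodies that do not compete with the beads.
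4. Resuspend both halves in the same volume and plate equal volumes, so that each well represents the same amount of original spleen.
5. Set up replicate wells with ovalbumin peptides and with vehicle. Add a positive stimulation control for the sham cells to show that the thawed material can respond.
6. Read the plate with one set of thresholds, subtract each half's own background, and report the paired difference with its confidence interval. Show the depletion purity beside it.

The reviewer has not asked which subset responds, so there is no need to spend vials on that. Run the sham and combined conditions, and if the spots fall to background, submit the sentence as you have worded it.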